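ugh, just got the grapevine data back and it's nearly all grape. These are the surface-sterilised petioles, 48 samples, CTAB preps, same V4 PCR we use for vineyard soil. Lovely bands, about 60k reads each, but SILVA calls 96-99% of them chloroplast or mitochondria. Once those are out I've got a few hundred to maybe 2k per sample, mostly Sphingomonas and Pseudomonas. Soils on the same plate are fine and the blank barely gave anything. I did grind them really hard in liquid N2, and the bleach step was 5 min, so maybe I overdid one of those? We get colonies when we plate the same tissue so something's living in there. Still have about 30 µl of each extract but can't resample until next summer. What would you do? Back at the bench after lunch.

I'd redo the PCR on your existing extracts with 799F/1193R, which discriminates against chloroplasts. V4 primers amplify grape organelles, which vastly outnumber petiole bacteria, so your grinding and bleach are unlikely to be to blame.

- After lunch, order the primers and freeze half of each extract as a reserve.
- Pilot four samples using 1 to 2 µl of template, and gel-purify the smaller, bacterial band away from the mitochondrial one. Host removal ranges from nearly complete to poor, so judge by shallow sequencing.
- If grape still dominates, add blocking oligos matching the remaining organelle reads, with 3′ C3 spacers to prevent extension. Compare with and without for bias.
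- You'd need to rerun the soils for direct comparison. To keep V4 instead, pilot with and without pPNA and mPNA clamps, checked against your top host ASVs since mismatches weaken blocking. Use about 0.75 µM each and 10 seconds at 78°C before annealing. Expect fainter bands.

Sequence blanks again, because contaminants matter more once grape is excluded, and both your genera occur in reagents as well as vines.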